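A tagged fragment of the yeast prion protein Sup35 is meant to let researchers follow its aggregates. Yet even at native expression, the fragment can erase the size difference between mutant and normal aggregates, possibly by recruiting chaperones. A tracer that takes part in a process can thus make different samples look the same.

The following case comes from membrane traffic.

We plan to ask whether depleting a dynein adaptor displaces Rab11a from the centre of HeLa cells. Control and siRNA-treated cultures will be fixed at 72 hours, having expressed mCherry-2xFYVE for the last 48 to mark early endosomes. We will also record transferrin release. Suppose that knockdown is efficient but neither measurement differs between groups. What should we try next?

As with the yeast strains, both groups contain a tracer that touches the machinery. This one sequesters PI3P, on which the central compartment depends. If the controls have already lost their cluster, knockdown has nothing left to displace, and the adaptor could be wrongly dismissed.

In fibroblasts, expressed 2xFYVE disperses pericentriolar Rab11a just as Vps34 inhibitors do, without slowing transferrin release. The inhibitors also disperse it in HeLa cells, although the probe's effect there needs checking. Reanalysing only dim cells would not settle the matter.

Repeat control and knockdown with and without the probe, staining Rab11a and γ-tubulin and measuring the juxtanuclear fraction in stacks. A cluster that control cultures show only without probe would reveal the masking. Judge the adaptor from the probe-free pair.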